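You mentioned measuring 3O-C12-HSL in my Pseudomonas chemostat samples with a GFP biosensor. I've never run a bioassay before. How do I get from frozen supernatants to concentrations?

You grow the biosensor with dilutions of each supernatant alongside known amounts of synthetic 3O-C12-HSL, then read concentrations off the standard curve. I'd use an E. coli LasR-based GFP sensor and spend the first plate finding the right dilutions.

- Thaw the samples on ice, spin them and filter any that still contain cells. Keep them cold and slightly acidic, because the signal's lactone ring opens at alkaline pH.
- Make a 10 mM standard stock in dry DMSO and freeze aliquots. Prepare threefold dilutions covering about 0.05 nM to 1 µM in the well, plus a zero, with equal solvent throughout.
- Grow the sensor overnight with its antibiotic, then dilute to an OD600 of about 0.05 in medium buffered with 50 mM MOPS at pH 7.
- Add 180 µL of sensor to 20 µL of standard or sample in a black, clear-bottomed plate. Test samples neat and at 1:10, 1:100 and 1:1,000, in triplicate, and include medium blanks.
- Shake at the sensor's recommended temperature, usually 30 or 37 °C, for four to six hours. Read OD600 and fluorescence at about 485 nm excitation and 520 nm emission.
- Subtract the blanks, divide fluorescence by OD and fit a four-parameter logistic curve to the standards. Use only sample wells between roughly 20 and 80% of the maximum response.

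Multiply by the total dilution. For example, 5 nM in a well from a 1:100 sample means 5 µM in the supernatant, including the tenfold dilution into the plate.

Run standards on every plate, ideally in similarly diluted spent medium from a lasI mutant, and spike one sample with a known amount. If recovery falls outside about 80 to 120%, or dilutions disagree, dilute further. For weak or inhibitory samples, extract twice with equal volumes of acidified ethyl acetate, dry and redissolve, taking a standard through the same steps. LC-MS/MS is the better choice if interference persists or you need to resolve small differences.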